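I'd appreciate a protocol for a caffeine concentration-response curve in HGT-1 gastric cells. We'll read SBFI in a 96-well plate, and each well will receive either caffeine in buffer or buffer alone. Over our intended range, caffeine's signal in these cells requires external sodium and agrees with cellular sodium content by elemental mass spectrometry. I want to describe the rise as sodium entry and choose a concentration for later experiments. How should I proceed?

You can run an ordinary concentration series and interpret it as you propose. The difficulty with SBFI in these cells comes when certain channel blockers are added. TPPO at 500 μM raises the signal without any agonist, nicotine at 5 μM lowers it, and 9-phenanthrol overlaps the dye's spectrum. Such experiments need blocker-only controls at several doses. Your wells contain no blocker, and both the external sodium requirement and the mass spectrometry support reading caffeine's signal as sodium entry.

1. Seed the cells evenly, allowing at least three wells per concentration. Spread the conditions across the plate so that position does not track dose.
2. Load SBFI-AM by your usual procedure, wash away external dye and allow time for de-esterification. Keep a few unloaded wells for routine background subtraction.
3. Prepare about eight caffeine concentrations spanning your range, all in the same sodium-containing buffer at the same pH and temperature.
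4. Record a stable baseline, exciting at 340 and 380 nm and collecting emission near 505 nm.
5. Add equal volumes of caffeine or buffer, and follow every well for the same length of time.
6. Subtract background at each wavelength and calculate the 340/380 ratio. Take each well's change from baseline over a fixed time window, then subtract the mean change in the buffer wells to remove drift and addition effects.
7. Repeat on at least three independent passages, treating each passage as one replicate.
8. Plot the corrected response against log concentration. If it reaches a plateau, fit a sigmoid curve and estimate the half-maximal concentration. Otherwise, report the responses over the range tested.

Present the curve as caffeine-evoked sodium entry, expressed as a change in SBFI ratio, and take forward a concentration that gives a clear, reproducible response below the top of the curve.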